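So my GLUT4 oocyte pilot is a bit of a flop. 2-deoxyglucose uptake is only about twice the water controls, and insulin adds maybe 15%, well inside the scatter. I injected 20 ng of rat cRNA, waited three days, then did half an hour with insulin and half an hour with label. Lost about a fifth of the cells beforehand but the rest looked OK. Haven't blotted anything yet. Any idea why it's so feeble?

Most likely your GLUT4 is sitting inside the cells. Oocytes retain much of it internally and respond weakly to insulin in standard buffers, so your numbers aren't surprising.

- If you used ND96 or Barth's, try replacing KCl with NaCl during insulin treatment and uptake, since potassium blunts the oocyte's own insulin response. The gain for GLUT4 is uncertain, so compare both buffers with and without insulin.
- To improve translocation, coexpress insulin receptor (a few ng of cRNA) or try 100 nM IGF-1, checking phospho-Akt for a response.
- Expression may also be low. Check the cRNA on a gel, then try 40 to 50 ng for four or five days.
- Marginal cells add scatter, so change medium daily and use 10 to 15 healthy oocytes per group.

Blot total membranes first, and run GLUT1 as a positive uptake control. Plenty of GLUT4 with good GLUT1 uptake points to retention, while poor GLUT1 uptake implicates the cells or assay. If you need a large insulin response, use 3T3-L1 adipocytes.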